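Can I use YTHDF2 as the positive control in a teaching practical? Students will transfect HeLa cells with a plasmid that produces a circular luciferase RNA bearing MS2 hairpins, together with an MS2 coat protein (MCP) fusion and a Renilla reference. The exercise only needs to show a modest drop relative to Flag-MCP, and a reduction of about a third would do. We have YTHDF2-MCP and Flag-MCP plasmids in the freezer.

Yes, use YTHDF2-MCP. It removes about 40% of output from plasmid-derived circles, which meets your requirement.

The choice deserves a wider search when you need strong silencing. Ruling out deadenylation and decapping factors would then cost you CNOT7 and DCP1A, either of which, when tethered, lowers luciferase from a synthetic circle by over 90% in cultured human cells. Your practical calls only for partial repression of a plasmid-derived circle. Run it with the plasmids you have, and ask students to divide each firefly/Renilla ratio by the Flag-MCP mean.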